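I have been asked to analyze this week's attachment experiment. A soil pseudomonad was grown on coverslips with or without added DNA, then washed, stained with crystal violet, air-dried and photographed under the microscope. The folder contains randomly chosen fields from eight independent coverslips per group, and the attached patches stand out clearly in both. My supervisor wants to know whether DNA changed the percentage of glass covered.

DNA and crystal violet make me think about dye recovery. When the readout is an ethanol extract, one group can retain more stain and hide a difference, so I would follow with 10% acetic acid. But these coverslips were photographed with the stain in place. Nothing was extracted, so unequal release cannot affect the answer.

I will apply one thresholding rule, divide stained area by field area, and average within each coverslip. Then I will compare the groups, with eight values each, and report the difference in coverage with its confidence interval.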